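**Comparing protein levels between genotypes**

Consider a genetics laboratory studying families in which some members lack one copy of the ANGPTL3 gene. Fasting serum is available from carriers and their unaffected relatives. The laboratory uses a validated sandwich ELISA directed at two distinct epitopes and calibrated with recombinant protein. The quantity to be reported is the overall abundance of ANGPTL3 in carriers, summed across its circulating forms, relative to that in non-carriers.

The choice of assay follows from the quantity sought. Serum ANGPTL3 includes trimers, which inhibit endothelial lipase, and an apparently larger pool of monomers, which are thought not to. A conventional sandwich detects both and therefore overestimates the inhibitory pool. Investigators interested in that pool must use a single monoclonal for capture and detection, and verify that it excludes monomers.

Here the quantity sought is overall abundance. Every chain is a product of the gene, whether assembled or not, and excluding monomers would discard much of the protein of interest. The conventional ELISA is the right tool.

Distribute carriers and non-carriers evenly across plates, assay each serum in duplicate and include a common control pool. Interpolate from the standard curve and correct for dilution. Compare log concentrations between genotypes in a model that accounts for family membership, then back-transform the difference to obtain a ratio of geometric means. Report this ratio, with its confidence interval, as the relative abundance of total ANGPTL3.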